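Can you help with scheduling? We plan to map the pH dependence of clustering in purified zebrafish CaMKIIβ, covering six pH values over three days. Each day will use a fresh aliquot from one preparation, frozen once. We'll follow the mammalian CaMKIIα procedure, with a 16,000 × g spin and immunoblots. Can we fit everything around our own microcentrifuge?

Repeated thawing would be most people's concern, but your aliquots prevent it. I'd question inheriting a test's strength from a different subject, because a less responsive one may never reach threshold. Filaments firm enough to make a rat withdraw its paw often draw no reaction from its chin while it feeds.

Your spin may similarly be too gentle, yielding three days of flat curves and a false claim of pH independence. That's only a suspicion for zebrafish, but induced mammalian β clusters largely escape 16,000 × g, probably through being smaller or less dense. They are detectable at 100,000 × g.

Schedule an ultracentrifuge pilot first. Pre-clear at 100,000 × g for 45 minutes, then spin pH 6.4 induced samples and non-induced controls at both forces for 30 minutes, always at 4 °C. If induction raises pelleting only at 100,000 × g, reserve that instrument for all three days.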